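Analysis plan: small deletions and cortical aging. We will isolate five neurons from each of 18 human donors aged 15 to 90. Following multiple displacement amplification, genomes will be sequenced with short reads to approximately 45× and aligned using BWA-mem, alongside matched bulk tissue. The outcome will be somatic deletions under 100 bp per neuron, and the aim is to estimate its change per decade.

The conventional first choice is to require flawless linkage to a heterozygous SNP, as for single-nucleotide variants. That sacrifices around 30% of phaseable germline deletions, although the figure cannot be assumed for somatic events. Admitting one reference-looking read on the deletion haplotype cuts the loss to around 15%, at the price of more false positives.

We will first score recovery of known, phaseable germline deletions under both rules in a few young and old neurons. Neither rule will admit deletion reads on the other haplotype.

Relaxed calling will include these controls for each neuron:

1. Candidates fail if inverted reads exceed 40% of phaseable support, or mean minor-allele fraction exceeds 10% at germline heterozygous SNPs within them.
2. For k ≥ 2, candidates with k supporting reads, divided by phaseable positions with coverage k, are fitted to c + a·exp(−bk), representing true events plus errors.
3. The lowest threshold with estimated false discovery under 10% applies. Neurons whose rates do not decay, or whose fits do not converge, are excluded.

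We will use relaxed calling at all ages if it recovers substantially more, and otherwise retain the conventional rule.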